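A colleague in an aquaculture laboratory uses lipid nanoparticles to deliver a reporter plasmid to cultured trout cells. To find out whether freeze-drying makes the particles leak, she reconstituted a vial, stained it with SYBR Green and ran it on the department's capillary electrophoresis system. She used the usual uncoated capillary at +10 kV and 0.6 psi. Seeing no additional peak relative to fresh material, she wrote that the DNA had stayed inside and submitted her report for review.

Repeat the measurement at reversed polarity in a neutrally coated capillary. With the departmental settings, escaped plasmid overlaps the fluorescent particles, so even considerable leakage need not produce another peak. Escaped mRNA would have resolved, but plasmid behaves differently.

Substitute a one-minute dynamic neutral coating rinse for NaOH to suppress electroosmotic flow. Use pH 8.0 Tris at 25 mM with 1:10,000 dye, inject stained material for 10 seconds at 1 psi, and apply −10 kV alongside 0.6 psi forward pressure. In a 50 µm, 40 cm capillary read at 30 cm, leaked DNA should appear near 2–3 minutes, ahead of particles at 4–7.5.

Check the assignment with added plasmid and with propanol-disrupted material. For both fresh and dried vials, determine free and fully released concentrations using matrix-matched standards, including any drying sugar. Compare their dilution-corrected free-to-total ratios.

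The evidence behind this separation is narrow, so test recovery, linearity and sensitivity in the reconstituted matrix. Until then, the report should leave the question of leakage open.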